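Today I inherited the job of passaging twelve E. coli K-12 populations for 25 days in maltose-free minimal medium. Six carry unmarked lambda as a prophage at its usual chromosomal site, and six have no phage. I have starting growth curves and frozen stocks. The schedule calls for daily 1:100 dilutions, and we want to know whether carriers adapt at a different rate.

Could the phage slip away during passage? That is a real risk with something like unmarked M13, whose genomes sit outside the chromosome and can fail to reach daughter cells. In that case I would add about 1% uninfected ancestor each day. Our lambda, however, is integrated, so it is copied and passed on with the chromosome and needs no new infections to persist. Adding ancestor would only introduce unwanted gene flow. I will do the ordinary dilutions, moving 2 µl into 198 µl, and compare growth gains as scheduled.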